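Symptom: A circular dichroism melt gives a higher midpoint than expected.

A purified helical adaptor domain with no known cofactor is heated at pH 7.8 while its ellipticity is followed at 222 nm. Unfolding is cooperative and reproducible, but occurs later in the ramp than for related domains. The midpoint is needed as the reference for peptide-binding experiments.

Trace metal acquired during purification may be stabilizing the fold, and remelting the same stock cannot reveal this. Save untreated portions, then give protein, buffer and peptide separate one-hour treatments with buffer-equilibrated Chelex at about 50 mg/mL. Remove the beads, match pH and concentration, and run triplicate melts of both sets, with and without peptide.

If Tm(untreated) − Tm(treated) clearly exceeds scatter, check that 1 mM EDTA mimics the drop and one equivalent of the suspected metal reverses it. Use the treated midpoint as your reference, unless the domain proves to be a true metalloprotein.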